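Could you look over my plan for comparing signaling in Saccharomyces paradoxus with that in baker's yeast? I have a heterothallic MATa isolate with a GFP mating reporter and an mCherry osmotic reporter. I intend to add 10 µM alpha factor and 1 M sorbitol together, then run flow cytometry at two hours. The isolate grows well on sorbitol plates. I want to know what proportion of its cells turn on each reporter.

Start with 0.75 M KCl instead, and measure survival with pheromone present. Growth on sorbitol does not predict survival of the combination, which can kill about a third of baker's yeast cells, several times more than KCl with pheromone. Dead cells can glow red and be scored as stress-only responders.

This may not carry over to your species, so test neither stimulus, each alone and both together. At two hours, stain with 0.01% methylene blue and divide blue cells by the total. During cytometry, exclude dead cells with a viability dye spectrally separate from both reporters.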